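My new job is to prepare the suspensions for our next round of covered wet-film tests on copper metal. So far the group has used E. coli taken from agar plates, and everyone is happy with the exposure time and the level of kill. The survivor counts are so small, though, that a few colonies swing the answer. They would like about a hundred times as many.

I'll make the suspension a hundred times denser, staying within 10^5 to 10^9 cfu/mL. Survivors equal density × volume × 10^(−R), and the log reduction R should barely move. Budgeting copper against cellular binding sites would predict protection, but the metal doesn't seem to act as a fixed dose.

My bigger risk is switching to broth for the extra cells, which makes them harder to kill. I'll keep both agar growth and exposure time unchanged.

Since evidence is sparse and mixed across labs, I'll compare R at the old, tenfold and hundredfold densities together, using three independent cultures.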